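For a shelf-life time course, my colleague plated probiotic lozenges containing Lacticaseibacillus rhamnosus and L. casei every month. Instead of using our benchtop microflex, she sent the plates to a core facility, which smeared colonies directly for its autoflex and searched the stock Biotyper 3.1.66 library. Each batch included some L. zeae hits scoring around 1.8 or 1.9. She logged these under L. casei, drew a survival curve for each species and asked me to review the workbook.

The L. casei curve may largely describe L. rhamnosus. The facility used direct smears and the same stock library, so a different spectrometer is no reason to trust these hits. For probiotic isolates, L. zeae at 1.7–2.0 should first raise suspicion of L. rhamnosus. Although it has thirteen reference spectra and L. casei has one, it does not always find its own. Monthly differences in smear quality might even look like differences in survival.

I recommend retrieving the doubtful isolates from each time point, checking their rankings and respotting with 70% formic acid. The decisive step is an L. rhamnosus PCR known to reject L. zeae and L. casei. Run it with a known positive and with those species and L. paracasei as negatives. Back up positives with a second assay. Amplifiable negatives need L. casei and L. paracasei tests, then housekeeping gene sequencing.

Only confirmed identities should change the curves, because this tendency has not been established across laboratories. Where isolates were discarded, she should report a combined Lacticaseibacillus count.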